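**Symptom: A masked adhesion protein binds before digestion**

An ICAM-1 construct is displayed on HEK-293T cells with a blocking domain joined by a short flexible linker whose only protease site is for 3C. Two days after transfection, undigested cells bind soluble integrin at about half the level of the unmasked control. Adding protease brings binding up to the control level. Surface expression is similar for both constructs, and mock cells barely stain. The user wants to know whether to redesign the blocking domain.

**Likely cause.** The mask is incomplete. Host cleavage is a competing explanation when a linker is broadly sensitive to matrix metalloproteinases, because HEK-293T expresses MMP-2, -11, -15, -16 and -17. Such constructs can emerge almost fully active, and complete masking may require deleting all five genes because marimastat leaves residual activity. This linker, however, depends on 3C, which the cells do not make. Neither knockouts nor inhibitor are called for.

**Remedy.** Go ahead with the redesign in the same cells.

1. Try blocking domains with higher affinity, and vary the spacer length so that the mask can reach the binding surface.
2. Normalize binding to surface expression, then score each variant as (undigested − mock)/(unmasked − mock).
3. Keep the lowest-scoring variant that still regains approximately full binding after 3C treatment.

**Confirmation.** Reports on host cleavage differ between laboratories, so check the chosen construct on a routine western blot. Undigested protein should run at full length, with a downward shift appearing only after protease is added.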